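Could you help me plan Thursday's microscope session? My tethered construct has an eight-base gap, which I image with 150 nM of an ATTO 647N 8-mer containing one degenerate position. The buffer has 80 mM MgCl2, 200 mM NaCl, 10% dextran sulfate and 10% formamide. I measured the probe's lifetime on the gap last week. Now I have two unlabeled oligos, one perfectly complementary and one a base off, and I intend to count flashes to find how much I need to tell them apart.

Remeasure the lifetime at every concentration of each oligo. Last week's value may be much too long once the perfect complement is present. Besides taking up free gaps, it can cut short the probe's stay, although your construct has no toehold built in. Counting flashes alone would miss that part of the contrast.

Run the oligos separately at 0, 100, 300, 450 and 600 nM. Fit each dwell histogram, using two exponentials if necessary and averaging the lifetimes by population. Then plot 1/τ against concentration and try a straight line, whose slope is your apparent displacement rate constant.

Tabulate flash frequency and localizations per molecule alongside τ. All three should drop with the perfect complement, while the mismatch should suppress binding far less. Choose the concentration with the best localization contrast, trying 450 nM first because it is threefold over your probe.

Leave time for a faster movie to catch brief flashes and a final probe-only movie to reveal site loss. Other groups' experience is mixed, so treat Thursday as your check. If lifetimes hold steady, simple blocking will do.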